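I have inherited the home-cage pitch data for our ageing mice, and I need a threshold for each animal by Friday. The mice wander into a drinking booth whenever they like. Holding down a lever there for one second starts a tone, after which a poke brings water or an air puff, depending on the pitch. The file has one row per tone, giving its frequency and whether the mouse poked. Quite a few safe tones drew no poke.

Each row arises because a mouse held a lever to ask for a trial. Had mere entry started the tone, animals darting through would be scored as withholding, inflating false alarms and thresholds, and I would look for a duration cutoff. Here a passing mouse never generates a row, so I will keep every trial, including the unanswered safe ones.

I will calculate (pokeless trials + 0.5)/(trials + 1) for punished and safe tones from the same days, convert both to normal quantiles, and subtract safe from punished. Each mouse's threshold is where that d′ crosses 1.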